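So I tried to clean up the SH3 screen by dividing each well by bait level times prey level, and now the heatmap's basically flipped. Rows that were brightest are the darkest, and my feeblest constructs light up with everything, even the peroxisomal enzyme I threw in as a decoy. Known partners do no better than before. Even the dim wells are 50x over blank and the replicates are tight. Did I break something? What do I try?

Your data are probably fine, but you've overcorrected. Background can rise much less than proportionally with bait times prey, so dividing buries bright rows and inflates feeble constructs, even against your decoy.

1. Plot log raw counts against log(bait × prey) for a few dozen presumed nonbinding pairs spanning your expression range. A slope well below one supports overcorrection.
2. Fit a line to those negatives only, since many SH3 partners may really bind. Score each pair by its distance above the line, starting with the negatives' 95th percentile as your cutoff. Check that negatives left out of the fit score near zero at all expression levels.
3. If you have too few negatives and most partners don't bind, subtract row and column effects from log raw counts instead (`medpolish` in R). High residuals are your candidates.

Keep whichever method lifts known partners above the decoy. If neither does, retest a few pairs at lower, matched expression. Use nonbinding pairs as your baseline, since they can easily sit 50x over blank.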